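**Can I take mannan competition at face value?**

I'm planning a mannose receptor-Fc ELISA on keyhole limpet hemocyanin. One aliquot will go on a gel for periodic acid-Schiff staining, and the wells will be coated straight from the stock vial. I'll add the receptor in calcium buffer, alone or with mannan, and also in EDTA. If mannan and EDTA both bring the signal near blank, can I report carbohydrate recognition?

Yes. Periodate complicates these assays when oxidized protein goes into the wells as a supposedly sugar-free control. On this hemocyanin, it lowers mannose receptor binding but raises binding of macrophage galactose-type lectin, so the product is a ligand in its own right.

Your periodic acid touches only the gel aliquot. The receptor meets native protein, with no oxidation-damaged sugars, aldehydes or crosslinks from that stain. Run the ELISA as planned, and report inhibition by mannan and EDTA as evidence of calcium-dependent carbohydrate recognition.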